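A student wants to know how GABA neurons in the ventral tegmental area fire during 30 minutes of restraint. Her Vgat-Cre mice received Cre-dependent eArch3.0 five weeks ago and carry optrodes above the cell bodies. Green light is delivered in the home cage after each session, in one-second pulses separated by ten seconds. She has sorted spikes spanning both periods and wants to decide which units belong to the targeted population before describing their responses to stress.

**Question 1. Most people would simply label the units that slow down during the pulses. Is that appropriate here?**

Yes. Arch becomes a concern when these neurons must be held down by continuous light for minutes, because its effect can wane within the first minute despite its large photocurrents. Such experiments call for eNpHR3.0, which can stay effective for 30 minutes at about 10 mW, together with a recording of the whole illumination period. Her restraint is long, but each exposure to light lasts one second and comes afterward. Nothing depends on sustained inhibition, so she can keep eArch3.0.

**Question 2. How should she carry out the analysis?**

First, she confirms that each unit remains well isolated from the start of recording through the last pulse. Second, she counts its spikes in every one-second light bin and in an equally long dark bin just before it. Third, she subtracts the mean light-on rate from the mean light-off rate. Fourth, she shuffles the on and off labels many times, recalculating that difference each time. Fifth, she accepts the unit as responsive if its real decrease exceeds 95% of the shuffled differences. Finally, she plots the firing of accepted units across restraint and compares it with their unlit home-cage firing.

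**Question 3. What may she conclude, and what should she verify?**

She may describe how light-responsive, putative GABA neurons behave during restraint. She should inspect pulse-aligned rasters to verify that the decreases are prompt and repeatable. Passing this test demonstrates responsiveness only, which is what her question requires. The evidence on how long each opsin works is sparse, and results are mixed across laboratories, so she should measure persistence herself if she ever adopts continuous illumination. Her present analysis can go ahead with the mice and recordings she already has.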